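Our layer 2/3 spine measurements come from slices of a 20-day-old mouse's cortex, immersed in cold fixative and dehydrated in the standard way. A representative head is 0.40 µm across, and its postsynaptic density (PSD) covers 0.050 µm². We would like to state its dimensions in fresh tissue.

One would naturally enlarge everything equally, but such processing can shrink heads while leaving PSDs intact. If a head retains 82% of its high-pressure-frozen diameter, restoring it takes 1/0.82 ≈ 1.22, giving 0.49 µm. Volume follows the cube, so multiply it by about 1.81. The PSD lost nothing, so its factor is 1 and it remains 0.050 µm². Equal enlargement would wrongly make it about 0.074 µm².

Evidence for these starting values is mixed. Test each structure separately by splitting fresh slices between your protocol and high-pressure freezing.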